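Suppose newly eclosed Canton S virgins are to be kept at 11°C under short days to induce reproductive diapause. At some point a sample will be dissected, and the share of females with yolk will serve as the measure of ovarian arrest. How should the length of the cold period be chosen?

Each dissection captures one moment, so any date would serve only if arrest were constant. It is actually temporary. About half these females carry yolk at 1–2 weeks, under a tenth at 3, half at 6–9 and about 70% at 12. Nor does one curve fit all strains: w1118 has no trough, while dilp5 and dilp2-3 mutants stay more arrested. Therefore, dissect each background at 1, 2, 3, 6, 9 and 12 weeks and sample where yolk is scarcest. With only one Canton S dissection available, choose 3 weeks.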